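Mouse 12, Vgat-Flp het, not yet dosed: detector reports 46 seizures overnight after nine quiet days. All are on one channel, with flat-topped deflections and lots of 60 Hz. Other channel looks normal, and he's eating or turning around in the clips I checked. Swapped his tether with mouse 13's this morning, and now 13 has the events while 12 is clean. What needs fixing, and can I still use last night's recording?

The tether needs replacing, since the fault followed it to mouse 13. It probably has a broken conductor or loose contact that opens with movement, saturating the amplifier and admitting mains noise.

- Fit a spare now. To locate the break, check the old tether's continuity while flexing it near each connector, then repair or discard it.
- Last night's recording is usable from the good channel, provided that channel normally shows seizures. Rerun detection on it alone and check any hits against video.
- Mark the 46 events as artifact and exclude the bad channel for that period, along with mouse 13's since the swap.

If the good channel is seizure-free, count it as a tenth quiet day, noted as single-channel, and dose mouse 12 as planned.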